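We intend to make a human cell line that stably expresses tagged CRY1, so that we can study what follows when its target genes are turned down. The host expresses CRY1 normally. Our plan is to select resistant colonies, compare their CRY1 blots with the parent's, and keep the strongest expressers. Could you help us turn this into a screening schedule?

Going straight from blot to shortlist could cost you working clones. Total CRY1 protein can end up below the parental level in a tagged line whose CRY1 mRNA is over tenfold higher and whose targets are repressed. This is known from a single MDA-MB-231 clonal line, so find out what holds in your host.

Begin by raising several empty-vector clones alongside your transfectants, under identical culture conditions. They let you tell a transgene effect from differences between clones.

Next, blot equal protein from each. Identify the slower, tagged band, add it to the endogenous band and normalize to actin. Then assay the direct target DBP by qPCR in repeated cultures of several tagged clones and the controls.

Should DBP fall only where protein is raised, go on selecting strong expressers. Should the controls vary as widely as the transfectants, try pools or an inducible construct. Should DBP fall reproducibly without raised protein, stop selecting on abundance. In that case, start by advancing all clones with any tagged band, and retain the most dependable repressors.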